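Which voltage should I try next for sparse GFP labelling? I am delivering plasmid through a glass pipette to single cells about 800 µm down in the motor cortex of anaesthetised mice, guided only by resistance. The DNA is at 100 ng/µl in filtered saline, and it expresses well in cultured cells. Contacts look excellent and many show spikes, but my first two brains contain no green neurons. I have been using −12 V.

Leave the voltage alone and replace the saline. In this preparation, saline and ACSF can support perfectly good recordings while producing virtually no labelled cells. Sodium entering the permeabilised neuron might be responsible, although that explanation is untested. Raising the voltage risks labelling neighbours.

Dissolve your plasmid in 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm). Include a fluorescent dye to show clogs, and filter.

Enter at about 150 mbar and search at 15 mbar, moving 2 µm per second. When successive steps bring resistance 8–10% over baseline, stop and vent the pressure without sucking. Record for 1–2 minutes. If nothing fires, try single 2–5 ms injections of 10–200 nA, and move on if these fail too. Give confirmed neurons −12 V pulses lasting 0.5–2 ms, at 50 Hz for about a second.

Perfuse 4–7 days later. This advice rests on narrow evidence, so match fluorescent cells to your logged sites in a couple more brains before scaling up.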